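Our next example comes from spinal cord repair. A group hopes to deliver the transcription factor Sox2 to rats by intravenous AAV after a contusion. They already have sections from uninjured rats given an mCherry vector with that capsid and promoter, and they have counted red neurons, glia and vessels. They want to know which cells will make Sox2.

Those counts cannot settle it. Injury changes the vessels a vector must cross, and a transcription factor can change the cells that receive it. Even the dominant labeled cell type might differ. How much this matters in rat cord has to be measured. Give contused rats the actual Sox2 vector at the intended dose, route and time, alongside injured and uninjured mCherry groups. Then count vector-expressing cells by cell-type marker, early and at the endpoint. Because Sox2 may change cell identity, add independent lineage tracing, and keep the cargo in.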